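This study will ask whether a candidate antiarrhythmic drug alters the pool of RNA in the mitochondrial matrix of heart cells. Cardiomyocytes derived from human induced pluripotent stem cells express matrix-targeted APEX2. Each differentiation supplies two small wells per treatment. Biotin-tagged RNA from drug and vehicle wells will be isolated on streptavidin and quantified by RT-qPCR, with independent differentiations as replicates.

The planned probe is biotin-aniline at 5 mM. The conventional 0.5 mM would leave scarce samples with needlessly low recovery, while 5 mM biotin-phenol would add RNA from outside the matrix.

After 30 minutes of loading at 37°C, wells will get a 10-second pulse of 1 mM peroxide and three quenches with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. RNA will be extracted at once and treated with DNase before capture.

The endpoint is percent recovery, 100 × k × 2^(Ct_input − Ct_enriched), reported alongside input abundance. For equal cDNA fractions, k is the reverse-transcribed input mass divided by both the pulldown mass and the reverse-transcribed fraction of eluate.

These conditions rest on HEK293T evidence, so one differentiation will be reserved to compare 0.5 with 5 mM. The higher dose will be accepted if MT-CO2 recovery improves, its ratio to nuclear NEAT1 recovery holds, and wells given only probe remain viable. Drug and vehicle will then be compared at that fixed dose, using log recoveries paired by differentiation.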